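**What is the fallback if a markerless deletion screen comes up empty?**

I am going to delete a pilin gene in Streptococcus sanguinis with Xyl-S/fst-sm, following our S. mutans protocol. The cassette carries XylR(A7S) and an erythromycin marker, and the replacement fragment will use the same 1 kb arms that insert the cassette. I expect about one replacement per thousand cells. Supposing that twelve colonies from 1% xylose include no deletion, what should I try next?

**Best answer**

Most people would lengthen the arms, but arms that got the cassette in are adequate for recombination at that site. Look instead at the assumption that a genetic tool keeps its strength when it changes species. Conditional toxicity is a narrow compromise between tolerating a gene and being stopped by it, and the mutations that strike it in one host may not strike it in the next.

Your cassette would leave far more unedited survivors than your protocol allows for. A7S selects about 10,000-fold in S. mutans, but expect only about 50-fold in S. sanguinis. Roughly one colony in twenty would then be correct, so twelve picks would miss more often than not, and you could end up redesigning perfectly good DNA.

Try XylR(A7T). Although indistinguishable from A7S in S. mutans, it gives about 1,000-fold here. In S. gordonii that single residue separates thousandfold selection from effectively none. Nobody knows why, and these estimates each rest on one strain.

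Confirm both cassettes by sequencing, and count several pilin-locus clones of each with and without xylose. You want a 1,000-fold drop and healthy uninduced growth, which would make five colonies enough for a 95% chance. At 50-fold, pick about sixty. If there is hardly any drop, stop picking, change the variant, and test another locus to see whether the site is responsible.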